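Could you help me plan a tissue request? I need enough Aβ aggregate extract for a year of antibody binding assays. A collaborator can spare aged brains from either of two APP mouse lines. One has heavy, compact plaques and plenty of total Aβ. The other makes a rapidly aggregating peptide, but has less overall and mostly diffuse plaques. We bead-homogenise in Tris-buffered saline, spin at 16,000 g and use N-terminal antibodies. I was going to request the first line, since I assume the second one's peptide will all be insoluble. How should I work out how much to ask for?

Ask for a small sample of both before ordering in bulk, and expect that the second line may go further. Your spin does not separate deposited peptide cleanly from dissolved peptide. It removes most compact cores, but appears to leave behind pieces of diffuse plaque dispersed by the beads. Rapid aggregation into loose deposits can give you a rich supernatant from a brain with relatively little Aβ. The first line would be my starting choice if you needed aggregates that remain soluble at 100,000 g, where the order can flip.

1. Settle the preparation now. A reasonable one is 1:5 in Tris-buffered saline, fixed bead settings, and one hour at 16,000 g and 4 °C. Trust literature rankings only if the buffer, spin and antibodies are comparable.
2. Extract equal weights from each line and note the volume recovered.
3. Keep half of each supernatant and spin the remainder at 100,000 g. Titrate both in your assay to obtain C16 and C100. The fraction that sediments is 1 − C100/C16.
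4. Find the dilution factor at which each 16,000 g extract reaches your target signal, and multiply it by the recovered volume. Take the line with the larger product. Divide your annual working volume by that product to get the number of pilot-sized portions to request.
5. If the sedimenting fraction is large, keep the stock mixed as you dispense it and omit any extra clearing spin. Confirm that early and late aliquots match and that freezing preserves the signal. Check stability through the year too.
6. Retest for each new antibody, because a conformation-selective one may see this material differently.

I cannot promise a fold advantage. The pattern has little evidence behind it and may not hold at other ages or in other lines. Also, a strong signal here would not show that your antibodies are binding small oligomers.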